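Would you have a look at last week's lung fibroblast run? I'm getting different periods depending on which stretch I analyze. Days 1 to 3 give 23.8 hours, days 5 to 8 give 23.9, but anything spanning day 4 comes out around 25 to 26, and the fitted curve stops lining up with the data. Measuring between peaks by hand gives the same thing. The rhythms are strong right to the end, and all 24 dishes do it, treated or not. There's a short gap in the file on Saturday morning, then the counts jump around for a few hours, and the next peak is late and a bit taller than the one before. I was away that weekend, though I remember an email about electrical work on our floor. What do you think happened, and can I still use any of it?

Most likely the electrical work cut the power, and the cultures cooled and rewarmed, resetting their clocks. That would explain the gap, the unsettled counts and the late, taller peak in every dish. Any fit spanning that phase delay reads it as a longer period. The incubator log or facilities should be able to confirm the timing.

The run is still usable for period, which is about 23.8 to 23.9 hours. Fit each dish separately before and after the gap, leaving out the 24 hours following it, and compare treatments within each segment. Don't compare phase or amplitude across the break.

Both segments are short, so report the interruption and repeat the run if you're chasing a small effect, ideally with backup power and a temperature logger.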